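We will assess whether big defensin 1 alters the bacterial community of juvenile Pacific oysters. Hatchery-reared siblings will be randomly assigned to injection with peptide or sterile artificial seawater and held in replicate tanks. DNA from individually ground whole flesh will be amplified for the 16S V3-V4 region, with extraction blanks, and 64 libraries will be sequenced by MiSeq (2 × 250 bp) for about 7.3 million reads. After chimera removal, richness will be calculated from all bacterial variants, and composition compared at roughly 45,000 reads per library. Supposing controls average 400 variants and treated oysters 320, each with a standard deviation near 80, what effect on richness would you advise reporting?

The difference is 80 variants, or 20% of the control mean, and I want to check whether the way richness is counted could produce it. It uses all the reads, whereas composition is compared at a common depth, and deeper libraries tend to reveal more variants.

Here 7.3 million reads over 64 libraries gives about 114,000 each before filtering, and the planned comparison implies that most will retain at least 45,000. At that depth, a variant making up 0.01% of the community is expected four or five times, so a community of a few hundred variants should be approaching its plateau. To lose a fifth of them through depth alone, treated libraries would probably have to be systematically several times shallower. With randomised siblings and libraries pooled in similar amounts, I see no reason to expect that. Uneven depth should mostly add scatter, and recounting at 45,000 reads is an easy confirmation.

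I also wonder about tank effects, since oysters sharing water have related communities. Replicate tanks let me account for those, and they mainly affect the precision. If there are 32 oysters per group and little clustering, the standard error is 80 times the square root of 2/32, or 20 variants. That gives a 95% interval of roughly 40 to 120 fewer variants, which would widen if tanks differ appreciably.

I would report that big defensin 1 injection reduced observed bacterial richness by about 80 variants per oyster, from 400 to 320, relative to seawater injection. That is a 20% reduction, or about one standard deviation. I'd give the confidence interval from a model that includes tank, and describe the outcome as the richness of detected 16S variants in whole flesh.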